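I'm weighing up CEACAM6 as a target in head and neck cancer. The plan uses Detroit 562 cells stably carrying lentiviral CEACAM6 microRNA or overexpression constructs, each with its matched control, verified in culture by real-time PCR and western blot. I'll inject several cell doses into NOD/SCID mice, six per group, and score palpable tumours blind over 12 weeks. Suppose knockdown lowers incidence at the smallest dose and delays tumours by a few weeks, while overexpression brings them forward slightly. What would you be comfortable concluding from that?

Let's start with what we're measuring. A palpable tumour needs cells to survive injection and then multiply, so slower growth could look like failed initiation. Could that explain our incidence drop? With a delay of a few weeks, it could if the lowest-dose controls only appear late in the 12 weeks. That limits any claim about tumour-initiating cells, but either explanation means CEACAM6 helps tumours form.

Next, could the microRNA be hitting something else? We'd need an off-target effect big enough to delay tumours, plus a separate reason for overexpression to hasten them. Opposite shifts against matched controls make that unlikely, and a small overexpression effect is reasonable in cells already making CEACAM6.

We've also only verified expression in culture. Knockdown could fade in the mouse, but that would tend to shrink the difference we see. Staining the harvested tumours would tell us.

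So we can comfortably conclude that CEACAM6 promotes establishment or early growth of Detroit 562 xenografts, most visibly when cells are limiting, and deserves further work as a target. We haven't yet shown that blocking it controls an established tumour, so we'd next try inducible knockdown or an antibody after tumours form, and add another head and neck line.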